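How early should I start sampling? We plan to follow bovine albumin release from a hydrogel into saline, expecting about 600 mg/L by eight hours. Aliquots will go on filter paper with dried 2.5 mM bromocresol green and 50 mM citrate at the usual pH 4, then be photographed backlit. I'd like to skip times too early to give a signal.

That lets the assay's threshold set your schedule, while the assay uses a liquid recipe's conditions on a solid. Sensitivity can fall in such a move, and a rising quantity then becomes visible late.

With your spots, early release could go undetected, so you would drop useful time points or mistake the delay for a lag in the gel.

On paper, bromocresol green at pH 5 can give double or triple the slope at pH 4, although the cause is unknown. Extra buffer works against it, so begin with 10 mM citrate at pH 5. Compare triplicate calibrations at pH 4, 5 and 6 in one sitting, reading the red channel at 15 minutes. Favour a low detection limit and linearity through 600 mg/L over a yellow blank. Then schedule your first sample for just before you expect release to cross that limit.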